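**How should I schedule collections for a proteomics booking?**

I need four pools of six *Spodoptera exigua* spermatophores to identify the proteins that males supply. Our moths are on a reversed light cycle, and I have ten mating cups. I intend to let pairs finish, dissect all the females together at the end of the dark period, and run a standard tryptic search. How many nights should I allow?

**Best answer**

Your timetable leaves one individual's product sitting inside another for a variable time. In that arrangement a sample can both gain foreign components and lose its own, so the final inventory partly reflects the wait. Female proteins may join your list while male ones drop off it. One accessory gland protein is fully cleaved after about an hour in the female and barely detectable by eight. You could fill all four pools quickly and still get the wrong catalogue.

Build the schedule around a useful peculiarity of this moth. If you take the female away five minutes after coupling starts, the male still produces a complete spermatophore, now outside her. Watch your virgin pairs, ease them apart on time, hold each male in a clean cup and collect with clean forceps when he has finished.

Completion time and success rate aren't established, so spend the first night finding both and comparing specimens with freshly dissected ones. Divide 24 by your usable nightly yield, and add time for natural spermatophores and virgin tracts of both sexes as controls. Snap-freeze each specimen as it comes, because cleavage happens in these too, pointing to the male's own proteases. Extract with inhibitors and make the search semi-tryptic.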